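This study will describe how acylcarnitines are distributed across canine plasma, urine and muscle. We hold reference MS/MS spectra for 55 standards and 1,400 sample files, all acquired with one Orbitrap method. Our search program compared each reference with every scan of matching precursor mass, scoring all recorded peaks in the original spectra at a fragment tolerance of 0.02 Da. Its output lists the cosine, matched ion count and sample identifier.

**Basis for scoring.** Reported cosines need replacing when a fast indexed tool has calculated them from simplified spectra, because omitted peaks may be the ones that contradict a match. Every hit must then be rescored from raw data. Our program already scored all peaks in the original scans, so we will use its values directly.

**Acceptance.** We will accept hits with a cosine above 0.7 and three or more matched ions. Borderline mirror plots will guide any adjustment to these cutoffs, and sparse spectra offering only two ions will receive manual review.

**Counting.** Accepted hits will be linked to specimen type. Each sample will count once per compound, however many of its scans match. We will plot positive samples as a proportion of all samples of that type.

**Interpretation.** Annotations will be described as putative, and an unmatched sample will not be taken as proof of absence. Compounds central to our conclusions will be checked against standards under identical conditions, with retention times required to agree within 0.1 minutes.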